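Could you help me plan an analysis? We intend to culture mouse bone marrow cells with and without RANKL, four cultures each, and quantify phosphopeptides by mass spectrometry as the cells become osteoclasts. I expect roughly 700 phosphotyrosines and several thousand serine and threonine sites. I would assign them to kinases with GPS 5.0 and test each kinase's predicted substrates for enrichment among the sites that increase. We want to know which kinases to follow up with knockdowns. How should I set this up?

Different kinases can share many predicted substrates, and a stricter cutoff can move that overlap in either direction. It grows whenever tightening strips out unshared sites proportionally faster than shared ones. This happens for human tyrosine kinases in GPS 5.0, so simply taking the strictest setting could send you after one kinase on evidence that fits several. For mouse, measure the direction before choosing.

1. Collect known mouse phosphosites and obtain their GPS scores without filtering.

2. Separate the tyrosine kinases from the serine/threonine kinases, because each class needs its own decision.

3. Apply the loosest and strictest cutoffs for each class. For tyrosine kinases, these are false-positive rates of 15% and 4%. The strict end for serine/threonine kinases is 2%.

4. Record coverage at each cutoff, meaning the fraction of sites still assigned to at least one kinase.

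5. For every kinase pair at each cutoff, calculate the Jaccard index by dividing the number of sites assigned to both by the number assigned to either. Flag values of about 0.5 or more. Include pairs from different families, since the human overlap joins kinases as distant as CSF1R, JAK1 and PTK2.

6. Compare the two cutoffs, which is the step that matters most. If overlap drops or remains low on tightening, take the strictest cutoff that leaves enough sites for your tests. If it grows or remains high, keep both. Bear in mind that the looser sets contain more false positives.

7. Run the RANKL enrichment at the cutoff or cutoffs you kept, using all quantified sites of the same class as background.

8. For each enriched kinase, list the increased sites behind its result and see which other kinases are assigned to them. Where several share those sites, put all of them on your knockdown list.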